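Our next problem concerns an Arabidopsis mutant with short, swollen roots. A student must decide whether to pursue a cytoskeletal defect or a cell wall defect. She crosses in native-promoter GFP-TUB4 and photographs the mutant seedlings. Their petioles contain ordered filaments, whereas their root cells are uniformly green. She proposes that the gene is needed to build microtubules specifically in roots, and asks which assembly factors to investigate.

She should first remake the reporter with tubulin's Thr166 changed to alanine, keeping its own promoter. You see, ordinary GFP-TUB4 is cytosolic even in healthy roots, so her pictures cannot demonstrate microtubule loss. The T166A version incorporates well there. Have her select lines with clear root filaments in a wild-type background and verify normal growth, which has only been reported qualitatively. Then she can cross one in and compare filament crossings per micrometre between genotypes. Since the substitution removes a phosphorylation site, she should confirm with anti-tubulin staining before choosing her direction.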